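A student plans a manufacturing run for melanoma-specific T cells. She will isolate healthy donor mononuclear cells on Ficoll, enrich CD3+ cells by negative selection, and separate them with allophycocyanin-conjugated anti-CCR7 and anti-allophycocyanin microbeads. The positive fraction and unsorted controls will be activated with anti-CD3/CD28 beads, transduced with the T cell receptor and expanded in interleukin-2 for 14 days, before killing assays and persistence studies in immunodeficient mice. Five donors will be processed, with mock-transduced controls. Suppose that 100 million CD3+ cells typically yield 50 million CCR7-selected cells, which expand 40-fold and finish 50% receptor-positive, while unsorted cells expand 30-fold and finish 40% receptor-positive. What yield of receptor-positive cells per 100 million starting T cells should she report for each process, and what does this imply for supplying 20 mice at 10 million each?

The comparison needs to include the cells lost at selection, since the higher expansion and transduction apply to only half the starting material. Before doing that sum, I would consider whether the selection changes what those final cells are worth.

Regulatory T cells can express CCR7 and respond to interleukin-2, so some will come through. They are typically only a few percent of T cells, however, and retaining all of them while halving the population would at most double their starting share. They would need to outgrow the conventional cells substantially to undermine the product, which is unlikely with strong bead stimulation and no rapamycin. They also would not alter the measured receptor-positive count. FOXP3, CD25 and CD127 staining alongside the killing assay would cover this.

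The other consideration is what stays on the cells. Ficoll is washed away and negative selection leaves them largely untouched, but anti-CCR7 and the microbeads could occupy or crosslink a homing receptor, and allophycocyanin could interfere with later staining. That would matter for immediate infusion. After 14 days of receptor turnover and 40-fold expansion, little should remain. Both arms receive activation beads and interleukin-2, and she should remove those beads as usual before counting and dosing.

She should report 1.0 billion receptor-positive cells per 100 million starting T cells for CCR7 selection (50 million × 40 × 0.5), and 1.2 billion for the unsorted process (100 million × 30 × 0.4). Selection therefore yields about 17% fewer. Twenty mice at 10 million receptor-positive cells each need 200 million, so a typical run supplies that fivefold with selection or sixfold without, before assay use and handling losses. Each dose would contain 20 million total selected cells or 25 million unsorted cells. Either process is ample, so the choice can rest on killing and persistence.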